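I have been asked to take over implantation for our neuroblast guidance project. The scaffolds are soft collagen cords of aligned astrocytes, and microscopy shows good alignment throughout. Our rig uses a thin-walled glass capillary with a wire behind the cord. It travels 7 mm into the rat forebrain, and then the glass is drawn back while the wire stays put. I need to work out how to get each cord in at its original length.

Shortened cords can arise on the way down, when brain enters the capillary and packs them against the wire. My careful withdrawal would come too late. I will cover the glass with snug, sterile polymer tubing, heat-sealed at the tip, with the seal trimmed to 0.5 mm and slit lengthwise three times. At depth, I will clamp the capillary, tug the sleeve until it splits, then retract over the motionless wire. This is unvalidated for my rig, so I will rehearse in gel, watch for chipped glass, and inspect a few cords immediately after implantation.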